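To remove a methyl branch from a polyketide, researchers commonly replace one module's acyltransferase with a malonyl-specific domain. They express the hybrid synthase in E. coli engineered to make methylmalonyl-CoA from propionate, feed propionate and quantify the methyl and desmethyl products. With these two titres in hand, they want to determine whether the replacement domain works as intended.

The two products arise from competition between two extenders for one module. Approximate their formation rates as a × [malonyl-CoA] and b × [methylmalonyl-CoA]. Dividing, and writing S = a/b for the whole module's selectivity, gives the working model:

desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA].

One measured ratio therefore contains two unknowns, selectivity and relative supply. Reading it as S assumes equal pools, but propionate enlarges the methylmalonyl-CoA pool while native malonyl-CoA remains scarce. Whenever the fold excess of methylmalonyl-CoA exceeds S, a malonyl-preferring module makes mostly methyl product.

Since S belongs to the module, raising relative malonyl-CoA supply should raise the product ratio proportionally. Introduce matC to import malonate and matB to activate it. Compare hosts with and without these genes, each with and without 20 mM neutralized malonate, holding propionate at 20 mM.

Judge the domain in the fully supplemented culture, confirming that absolute desmethyl titre increased. Changes above a hundredfold are possible, but their generality is uncertain. If the response is weak, measure malonyl-CoA by LC-MS before attributing it to the enzyme.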